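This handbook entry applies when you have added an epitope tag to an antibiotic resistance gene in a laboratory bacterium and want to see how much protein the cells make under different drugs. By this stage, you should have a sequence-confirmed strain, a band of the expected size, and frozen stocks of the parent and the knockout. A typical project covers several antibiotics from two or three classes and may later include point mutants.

1. Measure minimum inhibitory concentrations (MICs) for parent, tagged and knockout strains together on every planned drug. One representative per class is insufficient, because a tag that is harmless with one compound can cost eightfold with its analogue.

2. Cover the knockout's MIC through twice the parent's in twofold steps. If wells are scarce, tailor each strain's range, since dropping a drug leaves it unchecked.

3. Record parent/tagged MIC as loss and tagged/knockout MIC as retained protection. Repeat any one-step difference, which could be reading error.

4. Accept a strain that stays well above the knockout throughout, because following induction does not require full resistance. No cutoff has been validated. Retag if protection nearly vanishes or you need native activity.

5. Set doses from the tagged strain's MICs and check each series by growth curve and blot. Doses that the parent tolerates may halt this strain.

6. Use the tagged strain as the control for its mutants, since they inherit the tag's cost. Report that cost by drug.

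7. If native dose dependence matters, measure transcripts in the parent, because impairment can shift induction.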